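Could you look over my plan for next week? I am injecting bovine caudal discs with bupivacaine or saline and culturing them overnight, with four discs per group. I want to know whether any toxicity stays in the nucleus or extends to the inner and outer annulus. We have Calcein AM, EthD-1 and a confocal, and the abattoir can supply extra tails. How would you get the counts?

Most people would chop the tissue and stain it directly, but that can make healthy outer annulus look almost completely dead. Calcein misses live cells there while EthD-1 keeps labelling dead ones, so you could mistake a staining failure for regional toxicity.

Two days ahead, snap-freeze a spare disc in liquid nitrogen and thaw at 37°C, twice. Then hold it in PBS at 56°C for 24 hours.

On imaging day, collect a fresh tail. You need live controls from all three regions, because killed tissue cannot show whether living cells go unstained.

Cut bone-free, 3–5 mm pieces by region. **Pretreat everything with Collagenase P at 1 mg/mL in serum-free, high-glucose DMEM for one hour at 37°C.** Stain each piece for a further hour at 37°C in darkness, using 6.3 µM Calcein AM and 0.8 µM EthD-1 in 1 mL serum-free DMEM.

Rinse twice, coverslip in PBS and scan immediately, locking settings against both controls. Calculate 100 × green/(green + red) from at least three undamaged fields per piece. Killed tissue should approach zero. If any fresh region falls below about 85%, resolve dye access before judging bupivacaine.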